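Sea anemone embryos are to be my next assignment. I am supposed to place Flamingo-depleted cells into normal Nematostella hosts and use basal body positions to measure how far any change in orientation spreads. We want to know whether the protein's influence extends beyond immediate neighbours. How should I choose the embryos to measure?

The natural first move is to measure every survivor. But in Wnt3-depleted Clytia jellyfish embryos with a local Wnt3 source, protruding grafts become aboral poles and turn distant host cells without candidate knockdown. Flamingo loss there reverses only aboral neighbours, and only away from the source. Anemones may differ, but I must check that my apparent range isn't produced by grafting.

I will prepare controls lacking only the knockdown, judge protrusion in uncompressed side views before seeing polarity, and measure spread around flush grafts far from the host's Wnt source.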